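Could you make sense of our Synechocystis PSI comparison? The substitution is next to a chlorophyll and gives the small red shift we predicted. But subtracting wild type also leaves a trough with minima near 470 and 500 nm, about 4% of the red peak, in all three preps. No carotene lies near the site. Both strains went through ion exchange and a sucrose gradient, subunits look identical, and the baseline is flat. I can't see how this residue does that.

The residue probably isn't doing it. Minima near 470 and 500 nm look like β-carotene, roughly one or two per monomer against the 22 or so built in. My first suspect is extra loosely bound carotenoid in the wild type. It can survive ion exchange and gradients in consistently unequal amounts, even with identical subunits.

Dilute both samples at least twofold with sucrose-free buffer and run them in parallel on fresh 10 to 30% sucrose gradients with 0.05% DDM, at 240,000 g for 12 hours. Collect the same oligomeric band, normalise to the area over 550 to 750 nm, and overlay the difference spectra from before and after. If the trough vanishes while the red shift stays, it was loose pigment. If it only shrinks, repeat, as one extra gradient may not suffice. If the red difference changes too, suspect damage or free chlorophyll.

If the trough persists, compare each carotenoid per chlorophyll a by HPLC, or subtract acetone extract spectra normalised at the red peak. Use repurified material, because extracts count loose and integral pigment together. Extra zeaxanthin or myxoxanthophyll in the wild type still suggests carryover.

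Lower β-carotene could then mean peripheral loss from a less stable mutant, or different detergent exposure or column washing. Light, culture density and parental background also affect carotenoid content. Grow both strains together, solubilise at identical detergent to chlorophyll ratios, and compare trimers from gradients alone with fully purified ones. A persistent trough appearing only after ion exchange suggests purification loss. If it is in both, test an independent transformant against a wild type carrying the same marker. Carotene differences are unlikely to explain your red shift.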